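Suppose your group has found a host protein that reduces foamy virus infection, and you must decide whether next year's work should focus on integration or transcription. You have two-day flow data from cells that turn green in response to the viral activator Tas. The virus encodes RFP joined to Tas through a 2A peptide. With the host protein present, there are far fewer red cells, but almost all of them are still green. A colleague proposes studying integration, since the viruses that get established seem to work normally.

Before choosing, repeat the infection with a virus whose RFP has its own constitutive promoter. That change matters most because it lets you see infected cells that are making no Tas.

Think about what your colleague was looking at. With the linked marker, a cell has to make Tas to become red, so of course it is also green. If the host protein shuts down the weak internal promoter that starts Tas expression, the affected cells simply vanish from the red gate. A transcriptional block then looks just like an integration block.

Now, how much overlap should you expect with the constitutive marker? Many of you will say half. Plan on one red cell in ten, even in permissive cells without the inhibitor. We have little evidence on how well that number travels between constructs, cell lines and harvest times, so begin with a low-multiplicity pilot. Measure the red fraction, f, and the share of red cells that are green, p.

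Then acquire N = k/(f × p) cells, where k is your target number of double positives. Your relative standard error is approximately sqrt((1 − p)/k), or just under 6% for 300 events. If f is 0.015 and p is 0.1, you need 200,000 cells. Should inhibition take those to 0.005 and 0.01, you would need six million. Calculate each arm separately.

Read the red titer and the green share side by side. A modest loss of titer with a steep loss of share points toward expression. Test integration separately by counting resistant colonies from a single-cycle vector carrying a constitutive resistance gene, using an integrase inhibitor to show what a real block looks like. Preserved colony numbers argue against your colleague's proposal.

Finally, verify the indicator with constitutively expressed, linked RFP and Tas in an unrelated vector, remembering that this may oversupply Tas. Exclude spread by showing that integrase inhibition from 24 hours leaves the 48-hour readout unchanged. And keep latency out of your proposal's conclusions until you can reactivate those red-only cells.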